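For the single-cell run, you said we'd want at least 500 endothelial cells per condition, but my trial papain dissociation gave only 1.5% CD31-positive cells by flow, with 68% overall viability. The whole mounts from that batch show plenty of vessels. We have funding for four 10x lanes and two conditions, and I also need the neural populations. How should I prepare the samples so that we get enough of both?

Enrich the endothelium and give each condition two lanes, one of total live cells for the neural populations and one of sorted CD31-positive cells. At 1.5%, two unsorted lanes recovering 10,000 cells each would give only about 300 endothelial cells.

First improve the dissociation. Papain may be clipping CD31 or leaving vessels undigested, so split a batch and compare it with about 1 mg/mL collagenase IV plus DNase for 30 to 45 minutes at 37°C, followed by brief Accutase. Treat cultured endothelial cells with each too: lost staining means epitope damage, while vessel fragments on the strainer mean incomplete release. Use whichever digest suits each fraction, keeping it identical between conditions.

Pool enough organoids for about two million cells per condition, which at your current figures contains roughly 20,000 live endothelial cells before sorting losses. Sort with a viability dye and a 100 µm nozzle into cold, BSA-coated tubes, aiming for over 85% viability. Target 8,000 to 10,000 recovered cells in each total lane and 2,000 or more in each enriched lane.

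If the sorted cells are too few to load alone, top them up with unsorted cells from the same sample. Without a sorter, use dead cell removal and CD31 beads. Rehearse once before booking, and estimate cell proportions from imaging, since enrichment distorts them.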